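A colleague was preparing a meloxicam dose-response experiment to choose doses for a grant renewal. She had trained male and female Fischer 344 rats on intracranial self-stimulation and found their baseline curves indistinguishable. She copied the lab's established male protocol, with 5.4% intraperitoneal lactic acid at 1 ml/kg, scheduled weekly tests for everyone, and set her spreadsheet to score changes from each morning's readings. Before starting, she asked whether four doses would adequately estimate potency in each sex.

The acid concentration needs attention before the number of doses does. Similar baselines do not imply similar sensitivity, and females of this strain may need only a third as much acid. A single 5.4% injection could almost eliminate their responding and leave it impaired through the next two weekly tests. Scoring against each morning's readings would conceal that harm and corrupt the potency estimates. Moving everyone to 1.8% would instead give meloxicam an easier task in males.

She should try ascending concentrations in a few animals of each sex, keeping females away from 5.4%. For each session, she should subtract the fitted maximal rate after acid from the value before it, then select concentrations giving comparable, partial losses. Likely choices are 1.8% for females and 5.4% for males. Retesting must wait until the rat is back at its original baseline, whatever the calendar says. Potency should be estimated separately by sex and reported with the concentration used.

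Evidence for prolonged impairment is slight, and laboratories disagree about the sex difference, so she should verify sensitivity and recovery in her colony.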